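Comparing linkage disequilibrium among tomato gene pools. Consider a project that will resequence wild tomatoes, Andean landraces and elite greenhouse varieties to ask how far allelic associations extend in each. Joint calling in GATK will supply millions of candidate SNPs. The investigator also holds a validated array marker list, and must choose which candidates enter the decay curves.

Variant quality score recalibration needs trusted examples, and these should be screened first. About a tenth of validated markers can fail hard filters in a given set of sequencing calls.

Look up the markers in the raw joint calls and drop those with QD < 2, FS > 60, MQ < 40 or SOR > 3. Declare the rest as training and truth sites with a 95% prior (Phred 13). Then apply the model to all raw SNPs, using the 99.9% tranche.

Most SNPs survive whichever method is chosen. Where methods differ, this recipe reproduces the decay and clustering of a high-coverage, hard-filtered tomato benchmark more faithfully than unscreened training or simple hard filtering, though the evidence is regional and does not span the genome.

Where wild diversity matters, also run the unscreened list at the same settings. Compare linkage disequilibrium at its extra SNPs with that at shared SNPs matched for frequency and missingness. Retain the extras if they are many, equally good and confirmed by spot validation. Failing that, plot the curves from the screened run.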